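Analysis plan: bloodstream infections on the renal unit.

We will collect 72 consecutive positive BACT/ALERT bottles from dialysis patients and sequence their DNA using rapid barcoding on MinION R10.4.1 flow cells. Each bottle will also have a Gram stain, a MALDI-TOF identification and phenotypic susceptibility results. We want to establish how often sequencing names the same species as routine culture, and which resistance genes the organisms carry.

These reads come from broth in which microbes have grown until the instrument detects them, leaving human DNA at roughly a third of the total. Eliminating that fraction, h, would improve microbial output by 1/(1−h), or around 1.6 times. We will therefore omit host depletion, which can yield impure DNA that disables a shared flow cell.

Within a day of flagging, 1–1.5 mL of broth will enter the QIAamp BiOstic Bacteremia protocol, including its inhibitor removal, without pretreatment. Acceptance requires A260/230 of at least 2.2 and A260/280 of at least 1.8. Failing extracts will receive a 1.8× AMPure XP cleanup and be excluded if they fail again. Pools will hold about twelve barcodes at 200 ng each, measured fluorometrically.

Human reads will be filtered in software before species assignment. Resistance analysis will target 25× coverage.

Because the purity thresholds are empirical and some laboratories deplete successfully, a pilot with negative controls will check pore survival and h. We will reconsider depletion only if human DNA limits coverage.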